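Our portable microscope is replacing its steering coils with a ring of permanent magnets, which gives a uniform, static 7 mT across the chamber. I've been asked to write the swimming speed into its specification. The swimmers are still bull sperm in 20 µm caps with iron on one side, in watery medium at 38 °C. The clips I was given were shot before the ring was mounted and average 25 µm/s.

I'll provisionally write 25 × 1.6 = 40 µm/s. Whether it comes from coils or magnets, the field restrains the head's yaw, and the flagellum probably changes its waveform in response. Each beat carries the cell farther at the same frequency, so clips without the ring will read low. Support for that factor is slim, so before signing off I'll follow individual swimmers with the ring fitted, removed and refitted, comparing speed and distance per beat. I'll also check that empty caps stay put, to rule out pulling.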